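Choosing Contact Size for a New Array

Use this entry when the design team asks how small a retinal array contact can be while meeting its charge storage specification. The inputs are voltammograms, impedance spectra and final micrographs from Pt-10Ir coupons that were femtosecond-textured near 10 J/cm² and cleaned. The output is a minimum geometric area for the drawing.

1. Establish how the coupons were cleaned, because the area depends on it. Even a minute of ultrasonic ethanol cleaning can strip 5–10 µm features without obvious damage, depressing charge storage and making you oversize the contact. Uncleaned values mislead the other way by counting unstable particles.

2. Replace sonicated coupons with new ones cleaned by CO₂ snow at about 30° to the stage. They should be similarly stable and generally store more charge. Measure afresh, since no fixed correction applies.

3. Tune the spray by photographing the same spots beforehand and afterward. Keep it just strong enough to clear nanoparticles, as pieces up to 2–4 µm can also go.

4. Give at least three coupons and three uncleaned controls 45 cycles in phosphate-buffered saline (50 mV/s, −0.6 to 0.8 V against Ag/AgCl). Confirm by SEM that cleaned surfaces change far less, so the design rests on attached material.

5. Compute capacity as one cycle's ∫|I|dt divided by geometric area. Minimum area equals required stored charge divided by capacity. Add margin for scatter.

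6. Put the cleaning process on the drawing so production matches. Safe pulse limits and implant life need separate testing.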